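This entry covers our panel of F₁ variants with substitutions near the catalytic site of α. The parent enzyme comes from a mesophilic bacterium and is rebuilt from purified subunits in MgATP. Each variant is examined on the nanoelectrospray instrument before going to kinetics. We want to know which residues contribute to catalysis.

1. Reconstitute every variant beside wild type, using α, β and γε at 3:3:1 with 2 mM each of ATP and MgCl₂ for one hour at 4 °C. Wild type shows whether the day's settings preserve rings.

2. Spray gently from ammonium acetate containing nucleotide and magnesium, since removing them can dissociate the product.

3. Require a peak at M(γε) + 3[M(α) + M(β)] for each variant. Dimers are insufficient evidence. A small change, such as replacing the catalytic arginine with glutamine, can allow two pairs to join yet leave the third missing. Low activity could then reflect defective assembly.

4. Run apparent failures over a sizing column, because fragile complexes may disappear in the instrument.

5. Repeat the check whenever the ligand changes. AMP-PNP can impose the same two-pair limit where ADP and ATPγS do not, so agreement between a mutant and AMP-PNP does not prove that assembly needs hydrolysis.

6. Test those three ligands on wild type, with ATP and nucleotide-free controls. Experience elsewhere is uneven, and our enzyme may behave differently.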